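Can a bacterium grow without a receptor that normally feeds it? On plates with little iron-binding chelator, mutants lacking the transferrin receptor still obtain that protein's iron, probably by capturing what leaks out. Raising the chelator stops them while normal cells keep growing.

Mammalian cells have a detour too. When the sorting factors BIG1/2 are inhibited, proteins continue leaving the Golgi, the cell's dispatch centre, in tubules that depend on microtubules. Disabling both systems halts export. In either case, continued output understates the missing part's role.

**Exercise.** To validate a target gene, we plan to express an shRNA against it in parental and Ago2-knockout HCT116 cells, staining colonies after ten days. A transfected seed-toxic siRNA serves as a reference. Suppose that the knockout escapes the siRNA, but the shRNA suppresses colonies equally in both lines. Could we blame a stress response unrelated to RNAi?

**Solution.** Colony counts, like bacterial growth or Golgi emptying, cannot reveal a detour around a single deletion. Other Argonautes could provide one here, so a seed effect might be misfiled as stress.

Ago2 knockout can eliminate a transfected siRNA's activity and leave expressed shRNAs working, probably by that detour. Evidence from different labs is mixed, so check locally. Run two known seed-acting shRNAs and a scrambled hairpin in both lines, using the same vector, selection and ten-day assay. If the knockout escapes both, your shRNA's persistence argues against RNAi. Until then, conclude only that it doesn't need Ago2.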